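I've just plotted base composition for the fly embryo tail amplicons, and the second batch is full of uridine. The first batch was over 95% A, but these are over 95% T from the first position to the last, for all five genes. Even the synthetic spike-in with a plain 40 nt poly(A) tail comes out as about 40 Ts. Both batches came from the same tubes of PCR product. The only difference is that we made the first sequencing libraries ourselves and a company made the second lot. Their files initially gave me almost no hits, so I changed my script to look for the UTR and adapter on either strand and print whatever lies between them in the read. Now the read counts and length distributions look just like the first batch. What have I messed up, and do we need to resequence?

Your Ts are almost certainly poly(A) tails read from the opposite strand, and you don't need to resequence. The spike-in gives it away, since 40 As reverse complemented are 40 Ts. The company's library prep probably put the amplicons in the opposite orientation, or you're analysing the other read of the pair. Your revised script finds those reads but prints the tail without flipping it.

- Check a few raw spike-in reads. You should see the reverse complement of the adapter, then the Ts, then the reverse complement of the spike-in body.
- Whenever the UTR and adapter match in reverse orientation, reverse complement the whole read and reverse its quality string before extracting the tail.
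- Rerun both batches through that script. The spike-in should return about 40 As, and all five genes should be over 95% A.

Don't just swap T for A, because the other bases would still be wrong and the positions backwards, putting any terminal additions at the start of the tail. Decide orientation from the flanking sequences so that real U-rich tails survive.

If you have paired reads, orient both mates and count each pair once. Also compare the spike-in's non-A rate between batches before pooling them, since A runs and T runs can have different sequencing error rates.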